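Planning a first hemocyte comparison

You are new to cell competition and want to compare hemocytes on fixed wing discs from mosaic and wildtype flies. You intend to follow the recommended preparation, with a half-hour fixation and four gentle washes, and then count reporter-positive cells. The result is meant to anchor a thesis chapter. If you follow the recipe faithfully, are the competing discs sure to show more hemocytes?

No. It is the right starting point, but results differ between labs, so verify it before committing the chapter to it.

Expect three or four gentle washes to clear most, though not all, hemocytes from wildtype discs and to leave more on competing discs. Those cells probably spread and hold on more firmly, although competing discs may also start with more or shelter them in folds. Dropping the washes gives widely scattered counts and no measure of retention. Adding more eventually depletes competing discs too.

Run this check, copying the recipe before changing anything:

1. Confirm that the mosaic discs contain competing clones.
2. Fix mosaic and control discs together at room temperature for 30 minutes in PBS with 4% paraformaldehyde and 0.05 M EGTA.
3. Divide each group into four sets. Leave one unwashed, give one four gentle washes, give one ten gentle washes, and give the last four vigorous washes. Use PBS with 0.1% Tween-20 for 10 minutes each time.
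4. Count by reporter fluorescence, as antibody staining would add washes.
5. Divide the competing mean by the control mean for each treatment.

Read the outcome as follows:

- If gentle washing raises the ratio, unequal retention is supported. Repeat with fresh larvae to confirm it.
- If the ratio stays about the same, washing is not generating the contrast.
- If the gap disappears only in the vigorous set, force is implicated, so keep agitation gentle.
- If there is no gap under any condition despite the clones, the effect does not reproduce in your setup, and you should report that.

Four washes is not a fixed requirement, and what stays on a fixed disc does not directly show what was recruited in the animal. If your series gives a repeatable gap, choose that condition, apply it unchanged to every batch, and put unwashed counts next to washed ones in the chapter.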